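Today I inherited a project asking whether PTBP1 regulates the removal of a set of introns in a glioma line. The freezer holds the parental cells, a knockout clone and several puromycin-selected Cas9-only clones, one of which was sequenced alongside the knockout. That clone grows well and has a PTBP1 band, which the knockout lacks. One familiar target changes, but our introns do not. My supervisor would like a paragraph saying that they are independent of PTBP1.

I should measure the control's PTBP1 against parental cells before writing that paragraph. A selected clone can grow well and show a band with far less protein than its parent. At a quarter of the normal level, I would see a quarter of a linear effect and possibly none of a threshold effect. Our one responsive target might just be unusually sensitive.

I will blot all the clones beside serial dilutions of parental lysate, with a loading marker, and choose controls near the parental level. Then I will calculate spliced/(spliced + unspliced) for each intron in those controls, the knockout and the parent, and check several established targets by RT-PCR. Graded rescue up to the parental level will separate dosage from other clonal changes, and acute depletion in the parent will address adaptation.

Low expression in controls is documented in only one cell line, so I cannot assume it here. For now I will write: "Splicing of these introns did not differ detectably between the clones, but regulation at parental PTBP1 levels remains possible."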